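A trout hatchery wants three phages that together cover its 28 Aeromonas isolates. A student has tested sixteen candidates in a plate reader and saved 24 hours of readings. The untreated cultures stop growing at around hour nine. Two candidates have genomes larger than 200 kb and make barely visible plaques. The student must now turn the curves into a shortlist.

**1. Genomes above 200 kb make two of these candidates jumbo phages. Why does that matter for scoring?**

Certain jumbo phages lyse a culture only after its control has reached stationary phase. The usual virulence index would stop here at hour nine, when infected and untreated wells might still look identical. A candidate that attacks many isolates could therefore be discarded as inactive. The student should integrate from 0 to 24 hours for all sixteen phages, whatever their size.

**2. How should the shortlist be produced?**

Each well should start with 200 µL of exponential culture at OD600 0.1 and about 0.1 phage per cell, and be read every 15 minutes. Using the whole day's area under the curve (AUC), calculate R = AUC(infected)/AUC(untreated, same isolate). Count an isolate as covered when R is below 0.8, after checking that replicate controls do not stray that low.

List speed beside coverage, as the first time the cumulative area ratio goes under 0.8. Then pick three phages that fill one another's gaps, including slow ones. Sequence them early and replace any that are temperate.

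**3. What needs checking before the hatchery gets an answer?**

Repeat the calculation with each control's plateau as the endpoint, and plot the pairs that switch category. Late lysis appears as a fall after the plateau, whereas regrowth appears as an early fall followed by recovery. If infected wells are still losing ground to controls at hour 24, try a longer run.

Verify hits by plating dilutions, ideally of purified phage, because lysates may carry other antibacterial substances. Try 0.3% top agar before dismissing a hit, since 0.5% can hide jumbo plaques. Plates may also reveal siphoviruses or turbid-plaque phages missed in broth.

The evidence for late lysis comes from closely related Pseudomonas aeruginosa phages, so these two may behave differently. Neither score establishes that fish will be protected.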